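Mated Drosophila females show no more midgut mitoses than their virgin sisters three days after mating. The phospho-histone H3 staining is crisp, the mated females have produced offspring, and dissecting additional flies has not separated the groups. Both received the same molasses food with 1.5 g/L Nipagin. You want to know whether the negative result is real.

Tilt the virgin vials under a lamp and look for glossy slime. Microbes can overgrow preserved food, probably because larvae are absent, and push control mitoses high enough to conceal the mating response. Extra dissections simply repeat that bias.

If you find film, rerun both groups with Nipagin doubled to 3 g/L, keeping solvent equal and changing vials every day or two. Support for this dose is informal, so watch survival and egg output. Withhold a negative conclusion until the food stays clean and virgin guts show few divisions.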